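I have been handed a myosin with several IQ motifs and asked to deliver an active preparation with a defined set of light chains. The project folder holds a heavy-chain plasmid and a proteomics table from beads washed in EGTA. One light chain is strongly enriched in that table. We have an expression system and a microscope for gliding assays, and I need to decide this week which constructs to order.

The usual approach would put the enriched chain on every motif, but washing selects for slow dissociation, so the table may describe just one site. Calmodulin could occupy all the others in EGTA and leave no trace.

First, I will run pulldowns in 1 mM EGTA and 1 mM calcium, each against a construct without the IQ motifs. Hits from either stay on my list, and calmodulin stays regardless.

Second, I will coexpress the heavy chain, the enriched chain and calmodulin, adding free calmodulin throughout purification.

Third, and most important, I will titrate the chains into EGTA gliding assays individually and together, taking calmodulin from 0 to about 10 µM. I will fit rising curves to v = v0 + (vmax − v0)C/(EC50 + C). Here C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the gain. Rescue would suggest vacant sites. If the enriched chain undercuts calmodulin's rescue, it is probably competing, so I will supply it only by coexpression and assay with saturating calmodulin. If the motor is already fully occupied and additions change nothing, I can drop supplements. Better recovery in calcium would not justify putting calcium in this assay, since it strips calmodulin from some myosins.

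Fourth, I will fuse each motif to a soluble carrier and coexpress it with each candidate. Stoichiometric copurification marks a tight site. A blank is inconclusive because isolated motifs may bind poorly.

Fifth, I will pellet the motor with actin to remove free chains and measure the light-chain ratio against purified standards of each. Heavy-chain amounts calibrated with albumin are unreliable, so the total must come from mass. I can use gentle crosslinking in a glycerol gradient, then size exclusion with multiangle light scattering. The chains weigh about the same, so I need both ratio and mass.

Finally, I will check that recruitment in cells requires the IQ motifs. Full speed alone cannot prove native composition, which may also vary among tissues.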